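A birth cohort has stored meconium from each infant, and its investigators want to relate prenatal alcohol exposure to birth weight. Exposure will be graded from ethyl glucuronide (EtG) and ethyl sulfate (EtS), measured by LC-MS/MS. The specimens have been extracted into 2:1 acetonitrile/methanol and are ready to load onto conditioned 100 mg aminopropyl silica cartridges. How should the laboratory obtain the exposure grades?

Hasty grades could misclassify infants, because methanolic ammonia or 5% formic acid releases meconium interferences along with the markers. Instead, load, wash with methanol and dry, then use 1 mL portions in this order. Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which leaves EtG and interferences bound. Remove interferences with 1% formic acid in methanol, which spares EtG after the ammonia step. Rinse with methanol, dry, and collect EtG with 3% formic acid in methanol. Evaporate the fractions separately. Verify the separation with spiked meconium, and grade exposure using matrix-matched calibration.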